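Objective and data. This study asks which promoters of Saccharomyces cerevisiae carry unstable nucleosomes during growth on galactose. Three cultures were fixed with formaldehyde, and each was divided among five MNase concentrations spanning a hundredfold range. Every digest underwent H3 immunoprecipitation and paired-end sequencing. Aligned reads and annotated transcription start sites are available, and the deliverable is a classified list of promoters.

Detection. We will locate particles using only sub-140 bp fragments from the weakest digest. Fragile nucleosomes are cleaved to this size from the outset, so a 140–200 bp profile would misreport their promoters as depleted, as would an all-length profile dominated by intact nucleosomes.

Scaling. For each concentration, signal will equal short-fragment count at a site × 1,000,000 / total short fragments in that digest.

Confirmation. Peaks within 200 bp upstream of a start site must occupy a gap in mononucleosome coverage and fall steeply with increasing enzyme.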